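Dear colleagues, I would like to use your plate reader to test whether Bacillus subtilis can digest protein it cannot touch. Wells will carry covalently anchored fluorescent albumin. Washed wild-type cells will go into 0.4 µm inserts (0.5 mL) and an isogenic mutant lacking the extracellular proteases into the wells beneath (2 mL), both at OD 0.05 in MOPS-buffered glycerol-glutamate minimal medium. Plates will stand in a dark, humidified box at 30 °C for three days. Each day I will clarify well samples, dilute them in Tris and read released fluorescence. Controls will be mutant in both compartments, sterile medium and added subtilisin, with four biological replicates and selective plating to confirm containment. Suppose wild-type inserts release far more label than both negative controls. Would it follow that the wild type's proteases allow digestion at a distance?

A large signal would mislead if something other than diffusing proteases freed the label only when wild-type cells were present. The most direct possibility is that those cells cross the membrane and reach the albumin. However, a 0.4 µm filter should retain Bacillus subtilis, and an escaped population large enough to dominate digestion should appear on the selective plates.

Lysis is harder to see. Protease-deficient Bacillus is prone to autolysis, and the mutant lies directly on the substrate, where spilled intracellular enzymes could release label. Yet the same mutant occupies the same position in the negative control. The wild type would have to provoke much more lysis across the membrane, whereas its secreted proteases tend to restrain lysis by degrading autolysins. Isogenic strains should also share their toxin immunity genes. Some contribution remains possible, but it is a much less likely source of a large difference than the secreted enzymes themselves. Unequal nutrition is similarly unconvincing, because glycerol and glutamate let both strains grow without digesting albumin.

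The fluorescence could also change without proteolysis. Metabolism can shift pH and alter dye brightness, but MOPS buffering and dilution in Tris limit that effect, while clarification removes scattering cells. Secreted flavins should be broadly similar between the strains. Sterile medium reveals spontaneous loss of label, and the dark, humidified box limits bleaching and evaporation. Added subtilisin shows that the anchored protein can be cleaved and provides a scale for the response.

Finally, released label would not show that the cells absorb the fragments, or identify which protease does the cutting. The proposed conclusion requires neither, and it would hold even if one protease acted by activating another.

Provided containment is confirmed, the result would support the conclusion that the wild type's extracellular proteases allow digestion at a distance under these conditions. The risk of a large false signal appears low, so this reading can be held with fairly high confidence, and the experiment should go ahead as planned.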